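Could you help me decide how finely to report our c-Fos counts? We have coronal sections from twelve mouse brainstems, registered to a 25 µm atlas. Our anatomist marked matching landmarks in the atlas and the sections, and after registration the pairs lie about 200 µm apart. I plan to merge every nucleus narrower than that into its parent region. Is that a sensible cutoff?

Hold off merging. That distance includes your anatomist's error, which can be several times the registration's, and repeat marking would miss her consistent mistakes. Reslice the atlas, distort the slices with saved transforms, register them with unchanged settings, and have her mark the unregistered stack blind. With true mapping G, estimated mapping T, atlas landmark a, true section position s and her mark h, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|. If hers approaches 200 µm, your cutoff probably reflects her marking. Treat the simulated algorithm error as a best case when choosing another.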